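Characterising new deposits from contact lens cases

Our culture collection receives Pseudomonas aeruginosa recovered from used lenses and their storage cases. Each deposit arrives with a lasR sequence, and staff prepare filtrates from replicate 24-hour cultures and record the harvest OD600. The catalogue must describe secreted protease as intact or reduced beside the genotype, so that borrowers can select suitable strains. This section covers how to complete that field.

1. Use both casein and elastin. The customary hide powder assay can make deficient strains appear intact, even when it separates a reference parent from its mutant. Its reliability for lens isolates is unknown, though parallel testing will expose disagreements.
2. Equalise filtrates by harvest OD600, because poor growth can mimic protease loss.
3. Run medium, heat-treated filtrate and parent and lasR mutant pairs from several backgrounds, since one pair cannot represent every deposit.
4. Measure milk agar clearing around 6 mm disks carrying 30 µL, after 16 hours at 37°C. This captures several LasR-regulated proteases.
5. Measure supernatant A495 after shaking filtrate with Elastin-Congo Red for 6–18 hours at 37°C. This chiefly captures LasB.
6. Calibrate against wild-type dilutions, as responses need not be linear. Set cutoffs between the control groups without viewing deposit genotypes, to avoid bias.
7. Enter "intact" when both activities remain and "reduced" when both are low, even if the depositor reports normal hide digestion. Retest unclear cases, and catalogue persistent splits by substrate so that borrowers see both results.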